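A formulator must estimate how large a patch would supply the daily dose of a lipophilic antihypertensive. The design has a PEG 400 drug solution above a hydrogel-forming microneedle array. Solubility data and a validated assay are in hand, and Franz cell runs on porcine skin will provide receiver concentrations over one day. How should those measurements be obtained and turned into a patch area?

Start from area = daily dose / Q, where Q is the amount delivered per unit array area in 24 hours, corrected for sampling.

Drug reaches the receiver by diffusing through swollen hydrogel. PEG 400 causes almost no swelling, so the water must come from skin, and needles that lift out early deliver essentially nothing. If a fraction f of arrays stays inserted, the observed mean is therefore roughly f × Q. Losing half would double the calculated area.

The apparatus must consequently bring f close to one while admitting liquid and permitting expansion. A loose permeable weight admits liquid but can let needles escape. A clamped open grid over a spacer meets all three requirements.

Place a 0.5 mm spacer ring on the skin and press the array in within it for 30 seconds. Cover both with a rigid steel grid, clamp the donor over it, and then add about 1 mL of solution. Support for these dimensions is limited, so confirm that needles end up swollen and embedded before using Q for a provisional area.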